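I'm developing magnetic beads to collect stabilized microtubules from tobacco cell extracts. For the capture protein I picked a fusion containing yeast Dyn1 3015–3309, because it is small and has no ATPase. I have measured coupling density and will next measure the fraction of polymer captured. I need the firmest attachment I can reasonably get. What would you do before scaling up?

Change the capture protein, because those boundaries give dynein's weak 89:82 stalk register. Graft Dyn1 3097–3220 straight onto seryl-tRNA synthetase's coiled coil, which should bind roughly ninefold more tightly. Also make the 3019–3309 fusion, whose four-residue trim gives the 85:82 register. It grips fully only with a K3077C/A3250C disulfide, so it needs non-reducing extract.

The ninefold figure is approximate and may differ on plant microtubules, and affinity does not establish resistance to pulling. Choose between the two strong versions by comparing capture at equal coupling density with identical washes.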